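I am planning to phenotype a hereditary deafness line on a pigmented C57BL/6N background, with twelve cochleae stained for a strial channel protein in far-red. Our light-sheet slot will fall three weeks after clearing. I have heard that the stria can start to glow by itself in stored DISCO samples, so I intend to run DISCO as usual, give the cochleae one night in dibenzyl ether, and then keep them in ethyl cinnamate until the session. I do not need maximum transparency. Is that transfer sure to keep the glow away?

No, the transfer is not a sure protection. The effect itself is real: after DISCO and more than one to two weeks in dibenzyl ether, almost all stained cochleae from pigmented mice show nonspecific strial fluorescence. It is mainly far-red and near-infrared and can exceed your label. The long soak is the leading explanation, which favours your idea, although the earlier DISCO steps could already have set the change in motion.

To rely on the transfer, you would first need to take cochleae without primary antibody through that exact schedule, imaging them on day one and at three weeks with unchanged settings. Any strial increase in them is nonspecific.

Since you can spare some transparency, there is a simpler route. Clearing directly in ethyl cinnamate gives more reliable labelling and better signal-to-background, and both signal and background can last for several weeks. At room temperature, give the decalcified, stained cochleae an hour each in 20, 40, 60, 80 and 100% ethanol, a night in fresh 100% ethanol, and at least a night in ethyl cinnamate. Use that route for all twelve.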